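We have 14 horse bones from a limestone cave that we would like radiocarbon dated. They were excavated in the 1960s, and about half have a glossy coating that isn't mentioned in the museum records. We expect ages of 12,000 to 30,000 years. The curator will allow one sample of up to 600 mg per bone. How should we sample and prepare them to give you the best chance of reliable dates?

Treat all 14 as potentially conserved, and screen them before using your one sample per bone. The gloss could be shellac, PVA, cellulose nitrate or animal glue, and consolidant can soak in without showing. At 30,000 years, 1% modern carbon makes a date about 2,700 years too young.

Photograph the bones under normal and UV light, and have coating scrapings identified by FTIR. Ask whether the allowance can include about 5 to 10 mg for nitrogen screening. Above roughly 0.7% nitrogen is promising for collagen, although glue and cellulose nitrate inflate the reading.

Take 500 to 600 mg of dense cortical bone, away from cracks, repairs, ink and diagnostic features. Agree with the curator whether surface removal counts towards the limit, then abrade the outer 0.5 to 1 mm and cut a single piece at low speed with a clean diamond disc. Solid pieces generally yield more collagen than drilled powder. Wrap each in foil, bag it with an external label, and send the scrapings separately. Please don't wash the samples or apply solvents yourselves.

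In the laboratory, I would use sequential acetone, methanol and chloroform washes, adjusted to the FTIR result, followed by acid, base and acid treatment, gelatinisation and ultrafiltration. Look for at least 1% collagen and an atomic C:N ratio of 2.9 to 3.6, ideally 3.1 to 3.3, with a background bone processed alongside.

Animal glue is the awkward case, because it is itself collagen and can pass those checks. For glued bones, use deep, unpenetrated material or choose another specimen. For stubborn synthetic coatings or shellac, hydroxyproline dating is the best fallback, though 600 mg only suffices when preservation is good, and it won't exclude glue.

Submit two coated and two uncoated bones first, so that the method can be adjusted before the other ten are cut. Ask for leftover collagen to be kept for repeat dates and stable isotopes.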